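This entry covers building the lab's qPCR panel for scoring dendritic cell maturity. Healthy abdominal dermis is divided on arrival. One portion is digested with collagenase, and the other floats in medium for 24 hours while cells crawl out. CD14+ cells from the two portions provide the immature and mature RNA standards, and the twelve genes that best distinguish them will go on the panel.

1. Gate live, single CD45+HLA-DR+CD3−CD19− cells, removing autofluorescent macrophages and XCR1+ cDC1.
2. **Sort CD14+CD1c+ cells for both standards.** These dendritic-like cells emigrate, while CD14+CD1c− macrophages stay behind. Sorting on CD14 alone would fill the panel with subset markers.
3. Include CD1c-dim cells, using fluorescence-minus-one controls for each preparation, because culture lowers CD1c slightly.
4. Check the split before ordering primers, because laboratories report mixed results. CD1c− cells should remain in the spent dermis, be rare among emigrants, and stay CD1c− when cultured alone for 24 hours.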